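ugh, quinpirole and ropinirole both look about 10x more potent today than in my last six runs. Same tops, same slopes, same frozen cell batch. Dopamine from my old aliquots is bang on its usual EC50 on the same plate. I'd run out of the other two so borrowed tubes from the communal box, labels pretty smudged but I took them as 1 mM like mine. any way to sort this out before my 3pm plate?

My bet is that the borrowed tubes are 10 mM. That's a common stock concentration, and it would shift both curves tenfold without changing tops or slopes. Your normal dopamine curve argues against the cells or detection.

Quickest is to send a photo of the tubes to the lab chat or check the stock records, asking about solvent too. Also look over today's dilutions, since skipping a 1:10 step for those two would look identical.

If nobody knows, weigh out fresh stocks, using the molecular weight for the salt on the bottle. Without powder, you can check ropinirole by UV absorbance near 250 nm against any trusted solution, diluted equally with a matched solvent blank. That's only practical for aqueous stocks, as DMSO absorbs strongly there.

At 3pm, run fresh and borrowed stocks side by side if you can. If fresh gives your usual EC50 and borrowed stays shifted, it's the tubes. If both are shifted despite correct dilutions, your old stocks were probably weak.

If borrowed is all you have, treat them provisionally as 10 mM, add an extra log at each end of the curve and keep dopamine on the plate. Save a little from each tube, and leave today's quinpirole and ropinirole EC50s out of your averages until the concentrations are confirmed.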